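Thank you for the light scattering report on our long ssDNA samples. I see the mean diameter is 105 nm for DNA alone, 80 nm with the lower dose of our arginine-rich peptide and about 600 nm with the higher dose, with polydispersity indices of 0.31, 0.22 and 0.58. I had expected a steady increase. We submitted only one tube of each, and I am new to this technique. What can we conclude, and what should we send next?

The likeliest explanation is that the lower dose compacts the DNA and the higher dose aggregates it. Arginine-rich peptides draw loose DNA coils inward, then stick them together as the charge approaches neutrality, so a dip followed by a jump is reasonable.

With single tubes, the drop from 105 to 80 nm is only suggestive, although the lower polydispersity, meaning more uniform sizes, supports it. At 0.58 the sample is too mixed for 600 nm to be a reliable diameter, because a few large particles can dominate the scattering.

For the next round, please send:

1. Three independently mixed tubes each of DNA alone and both doses, to establish reproducibility.
2. A series at one quarter and one half of the lower dose, plus two points between your doses, to locate the minimum and the onset of aggregation.
3. Buffer alone and the highest peptide dose without DNA, to check for background particles.

Keep the volume, DNA concentration and buffer as before, and standardize the time between mixing and measurement. Filter the buffer beforehand, but do not filter or spin the complexes, as that can remove them. If they must travel overnight, send the components for mixing here, since aggregates grow on standing.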